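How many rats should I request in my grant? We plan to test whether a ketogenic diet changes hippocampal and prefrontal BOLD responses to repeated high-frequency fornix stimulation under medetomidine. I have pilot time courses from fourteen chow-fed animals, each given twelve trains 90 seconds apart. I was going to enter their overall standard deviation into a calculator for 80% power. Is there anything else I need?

**Best answer:** First find out whether your pilot contains two kinds of session. With this stimulation, the first hippocampal response fails to settle promptly about half the time, which suggests afterdischarges. Much later responses are then stronger in the hippocampus and can be weaker prefrontally. Your overall standard deviation would include that gap, even with early trains excluded.

To get the right inputs, reference each hippocampal trace to its prestimulation baseline, using no filter that flattens long elevations. Plot first-response recovery times and cut between the clusters, assigning the same class to both regions. A single pattern needs no division.

Measure every response as 100 × (signal / baseline − 1), with the previous 12 seconds as baseline. Trains five to ten suit one-minute spacing, so locate the plateau yourself for 90 seconds. Average it into one number per animal and region, keeping the first response apart. Confirm that classification reduces the spread after the first train, and that reassigning unclear cases changes little.

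Now take the within-class standard deviation, s, and the smallest effect worth detecting, Δ. For 80% power at a two-sided 5% level, you need approximately n = 16 × s² / Δ² rats per diet **in that class**. Request about 2n per diet, plus a margin for uneven splits and losses.

Write the matching analysis into the proposal. Classify every scan afresh, blind to diet, and compare diets within states through amplitude ~ treatment × state. Do the same for time to peak. Should only the afterdischarge class reach a usable size, your conclusions will cover only that class.

Promise class counts and an all-rat comparison as well. Diet could change afterdischarge probability, an outcome in itself that can bias within-class contrasts. Pooled differences shift by (p1 − p2) × D, where p1 and p2 are the afterdischarge fractions and D is the class gap in your pilot.

Support for this indirect marker comes from small groups, so check the fraction in your own animals and budget for electrophysiology.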